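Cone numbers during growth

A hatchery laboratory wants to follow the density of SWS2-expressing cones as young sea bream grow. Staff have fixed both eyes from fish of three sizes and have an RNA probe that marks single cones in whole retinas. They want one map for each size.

Reserve one retina per fish for counting, and do not hybridize it. Hybridization appears to remove photoreceptors unevenly, so counts of labelled cells can understate density and distort the map. At each size, probe the other retina and compare fluorescence with brightfield to confirm that SWS2 occupies all intact single cones and no other type. If so, count single cones by morphology across the reserved retina and divide by frame area. Evidence across species is limited, so compare the two preparations regionally to gauge the shortfall in your own material.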